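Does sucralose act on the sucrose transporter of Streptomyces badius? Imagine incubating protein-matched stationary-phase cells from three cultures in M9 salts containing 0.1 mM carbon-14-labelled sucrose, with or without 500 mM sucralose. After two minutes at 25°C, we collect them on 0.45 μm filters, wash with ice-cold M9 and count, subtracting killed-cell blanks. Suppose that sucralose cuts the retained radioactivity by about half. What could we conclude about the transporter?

We might read the drop as competition for the transporter, but we should first ask what else 500 mM sucralose does. It adds roughly 0.5 osmoles per litre to a medium containing about 0.25, so we have approximately tripled the osmolarity in just one arm. Water leaves cells within seconds, and a shock of that size can depress membrane transport generally, with little time for recovery in a two-minute assay. Washing with plain M9 then gives those same cells a downshock, which may release label already taken up. Both effects lower the counts, and killed-cell blanks correct for neither. Meanwhile, a 5,000-fold excess that only halves uptake implies that any real competition is weak.

We would need to compare sucralose with an equally osmotic solute that does not compete for sucrose uptake, use osmotically matched washes, and check whether uptake of an unrelated substrate, such as an amino acid, also falls. As it stands, we cannot conclude that sucralose acts on the transporter, because osmotic stress alone could account for the halving.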